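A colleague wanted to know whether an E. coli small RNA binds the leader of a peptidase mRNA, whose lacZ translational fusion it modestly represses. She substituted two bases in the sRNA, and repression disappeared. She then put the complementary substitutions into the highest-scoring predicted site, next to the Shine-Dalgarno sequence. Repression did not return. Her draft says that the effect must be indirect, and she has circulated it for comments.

Most people would begin as she did, by repairing the best predicted duplex. That test can fail even when the site is real. If the mutated sRNA bases also pair elsewhere on this mRNA, she has broken two contacts and mended one, which gives no rescue when repression needs both. For now, the draft should say "inconclusive."

She should search the entire leader and early coding region for complements to the 10–15 sRNA nucleotides around her substitutions. She should mask the first hit, rerun the prediction and look by eye, keeping weak matches and wobble pairs. If another candidate appears, she needs a fusion compensated there and one compensated at both sites, sparing the Shine-Dalgarno core, start codon and local folding.

All four fusions should be assayed with empty vector and each sRNA, dividing each fusion's empty-vector activity by its activity with sRNA. If only the doubly changed fusion responds well to mutant sRNA and escapes the wild type, both sites contribute.

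How often this happens is unknown. If there is no other site, or joint repair fails, she should weigh misfolding and a wrong prediction alongside indirect regulation.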